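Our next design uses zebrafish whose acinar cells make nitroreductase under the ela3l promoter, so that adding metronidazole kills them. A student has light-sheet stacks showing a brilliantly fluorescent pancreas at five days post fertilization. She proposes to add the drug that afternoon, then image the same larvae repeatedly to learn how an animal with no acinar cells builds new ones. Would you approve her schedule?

At five days, that pancreas is still proliferating rapidly. Its immature cells probably turn on ela3l after the drug has gone, whichever killing enzyme you use, and their growth could pass for regeneration from progenitors. Have her wait until division subsides, around day seven, checking with 48-hour EdU labeling of untreated siblings. The timing comes from caspase ablation, so she must establish her own metronidazole exposure and pilot both starting ages. Two to four days after washout, she wants virtually no acinar nuclei and almost none labeled with EdU.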